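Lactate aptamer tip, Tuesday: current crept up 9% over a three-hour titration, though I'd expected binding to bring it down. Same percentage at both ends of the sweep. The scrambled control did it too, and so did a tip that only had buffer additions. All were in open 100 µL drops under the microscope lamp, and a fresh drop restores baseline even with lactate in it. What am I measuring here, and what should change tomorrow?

You're almost certainly measuring evaporation. As the drop shrinks, its salt concentrates and conductance rises equally at both polarities, whatever is on the tip. Losing roughly 8 to 10 µL would be enough, and lamp heating may contribute about 2% per degree. A fresh drop restoring baseline even with lactate present shows that the rise isn't binding.

Tomorrow, make these changes:

- Use a covered well holding 0.5 to 1 mL, or enclose the drop with wet tissue nearby. Turn the lamp off after positioning.
- Exchange the whole solution for each concentration and read after a fixed wait, with blanks in between.
- Match pH and conductivity across the series, since millimolar sodium lactate adds salt of its own.
- Track rectification ratio alongside current, because it largely cancels conductivity changes.

Run buffer alone for an hour first, aiming for under 1% drift. Then alternate blank and a lactate concentration well above the reported Kd three times on both aptamer and scrambled tips. Look at the low-current end of the sweep, where aptamer contraction should lower the current and expansion raise it, since the layer's charge and permeability effects tend to cancel at the other end. Your fresh-drop result also hints that this tip responds little to lactate, so if that comparison is flat, check tip size, aptamer attachment and binding buffer before another full titration.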